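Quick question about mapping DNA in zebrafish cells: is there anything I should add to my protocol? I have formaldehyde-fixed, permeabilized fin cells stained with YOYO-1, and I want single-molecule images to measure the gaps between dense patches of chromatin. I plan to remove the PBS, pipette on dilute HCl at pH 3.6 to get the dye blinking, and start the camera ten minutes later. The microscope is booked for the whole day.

Best answer: Change how you reach that pH. You might expect nearly saltless water to swell nuclei, but a sudden acid swap shrinks even fixed ones, drawing your patches together. Budget for losing around 40% of the volume, although that comes from limited human cell data. Compare confocal stacks before and afterward to check yours.

Mount them sealed in freshly mixed PBS, glucose oxidase (0.5 mg/ml), catalase (40 µg/ml) and glucose (10%). Gluconic acid builds up over three to five hours, bringing the pH toward 3.7 with much less distortion and cleaner blinking.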